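Detergent extraction is meant to reveal whether a protein associates with the membrane patches called lipid rafts. In the cold, though, even a feebly attached protein stays put, while at body temperature even a firmly attached one dissolves. A weakened grip shows up in between, perhaps near 20°C. Any test pushed to its extreme can give one answer for very different underlying states.

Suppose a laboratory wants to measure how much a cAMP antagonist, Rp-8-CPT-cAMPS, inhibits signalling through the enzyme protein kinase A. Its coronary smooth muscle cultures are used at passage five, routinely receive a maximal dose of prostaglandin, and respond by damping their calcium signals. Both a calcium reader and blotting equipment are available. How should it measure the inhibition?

That customary dose is an extreme condition, at which a diminished signal may still produce the whole response. Calcium damping then resembles survival in cold detergent, probably because it needs only a small pool of enzyme. Used alone, it would make the drug look inert.

Here, however, there is also a second readout, with a different margin to spare. A blot of the enzyme's many phosphorylated targets can fade while calcium damping holds. At 1 mM, expect the antagonist to erase phosphorylation triggered by the cAMP mimic 8-Br-cAMP and partly reduce that triggered by prostaglandin.

The laboratory should therefore use both instruments. It should match the two stimuli for phosphorylation and measure how much of each rise the drug removes. Then it should record calcium across a full prostaglandin range, expecting the same maximum but roughly three times the dose to get halfway there.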